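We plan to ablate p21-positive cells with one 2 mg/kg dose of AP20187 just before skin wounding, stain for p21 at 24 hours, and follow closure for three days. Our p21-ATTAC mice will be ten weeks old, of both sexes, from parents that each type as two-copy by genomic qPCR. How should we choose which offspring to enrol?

Ablation experiments understate a population's role when cells escape and keep working. Tools can miss badly: plasmids electroporated from an adult mouse's brain ventricle label almost none of its sphere-forming stem cells. With your line, the selection risk is enrolling heterozygotes, in which one dose can leave closure unchanged, probably through insufficient caspase. That requires a parent able to pass on an empty locus, and yours have none. Every pup will be homozygous.

Enrol healthy offspring as usual, with no further copy-number testing, and randomise within sex to drug or vehicle. Your schedule covers the early window, when p21 is made from stored mRNA. Results vary among labs, so read closure alongside the depletion stain you already planned.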